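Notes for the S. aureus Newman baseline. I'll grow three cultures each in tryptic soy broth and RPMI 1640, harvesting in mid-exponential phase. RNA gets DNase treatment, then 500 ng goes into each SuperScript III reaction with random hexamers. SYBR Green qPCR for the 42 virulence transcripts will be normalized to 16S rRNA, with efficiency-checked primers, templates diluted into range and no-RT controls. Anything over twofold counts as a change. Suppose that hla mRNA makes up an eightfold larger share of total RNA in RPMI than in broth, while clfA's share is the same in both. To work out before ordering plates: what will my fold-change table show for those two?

Your table depends on whether 16S is a steady denominator across the two media. S. aureus generally grows more slowly in RPMI than in tryptic soy broth, and slower cells carry fewer ribosomes, so 16S per cell could well differ. However, you load a fixed 500 ng of RNA, and your supposition is about shares of total RNA. What matters is therefore the fraction of that RNA that is 16S. Ribosomal RNA makes up the large majority of total RNA in both mid-exponential cultures, so when ribosome content falls, total RNA falls with it and the fraction barely moves.

To push clfA over your threshold, the 16S share would have to change more than twofold, and to hide hla it would have to rise about fourfold in RPMI. As a rough illustration, rRNA falling from 85% to 75% of the total would inflate both ratios only about 1.13-fold. Extensive ribosome degradation in starved cells could do more, but you are harvesting growing cultures.

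The abundance of 16S could also put its signal outside the quantitative range and distort the correction. Your dilutions and efficiency checks cover that, provided the dilution for each assay is the same across samples or accounted for. Random hexamers prime both rRNA and mRNA, so the reverse transcription suits this reference.

Your table should show hla about eightfold higher in RPMI than in broth, a ΔΔCt near −3 at full efficiency, and scored as changed. It should show clfA at about onefold, a ΔΔCt near zero, and scored as unchanged. Raw 16S Ct values should be similar between media, probably within about half a cycle. These figures describe abundance relative to the RNA pool rather than copies per cell, and you can order the plates as planned.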